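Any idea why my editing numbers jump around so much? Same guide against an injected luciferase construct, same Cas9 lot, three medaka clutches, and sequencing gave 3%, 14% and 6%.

My best bet is that the variation comes from using an injected construct as the target. Each embryo gets a different, very large number of copies, which are distributed unevenly and can be joined together, replicated or degraded. Many cut copies are lost rather than repaired, so your percentage reflects which molecules survived as much as how well the guide cut. A spread of 3–14% is not surprising in that setting.

These are the causes I'd consider, in order:

- The amount of construct varies relative to Cas9. Calibrate each needle's drop in oil, and try a low DNA dose of around 5–10 pg. Inject the DNA and RNP separately, because RNP can cut it in the tube or needle.
- Delivery differs between clutches. Medaka need injection into the cytoplasm at the one-cell stage, so collect eggs promptly and hold them in chilled medium. Include a fluorescent tracer and discard poorly injected embryos.
- Sampling adds noise. Harvest at a fixed stage and use three pools of at least ten embryos per clutch. If these numbers come from Sanger traces, 3% and 6% are both near the detection limit, so use deep amplicon sequencing.

To separate these, first repeat the PCR and sequencing on your three existing lysates. If the numbers move, the measurement is at fault. If they hold, inject again with a proven genomic guide in the mix, such as one against oca2 or tyr, and sequence both targets from the same lysates. Steady genomic editing with erratic luciferase editing implicates the construct, whereas both moving together points to delivery or RNP preparation.

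If it is the construct, varying amounts of unedited cytoplasmic plasmid may be diluting your signal. Such dilution seems to occur in zebrafish but is unconfirmed in medaka, so split a homogenate and compare total DNA with nuclei pelleted through 1 M sucrose before changing your routine.

If you are comparing guides, run them on the same clutch and express each relative to a reference guide. Firefly signal normalised to a co-injected Renilla control is a useful alternative because it also captures destroyed copies. For a dependable absolute efficiency, use a stable line with a single-copy luciferase insertion.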